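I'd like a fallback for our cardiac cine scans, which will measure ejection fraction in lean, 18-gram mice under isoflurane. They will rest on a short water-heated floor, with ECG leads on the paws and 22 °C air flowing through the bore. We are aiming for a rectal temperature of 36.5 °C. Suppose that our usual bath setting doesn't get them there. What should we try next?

The tempting move is to raise the bath, but notice how little area that heat has to cross. A shortfall can be closed by forcing more heat in or by letting less escape. Forcing it through a small contact takes a steep temperature difference, and the material at that contact bears the cost.

Your mice will lose heat to moving air over most of their bodies and regain it through a bit of belly. Hotter water could fix the rectal reading while injuring that skin. Noxious input might also alter heart rate, leaving you with a disturbed baseline that you would take for normal.

Reduce the losses first. Floor heating that achieves a normal core can bring the interface to 44–47 °C, even with the back around 35 °C. Shield the mouse from the draft with a heated enclosure, hold the air inside near 36 °C, and ideally support the animal on a grid. Calibrate a thin fiber-optic probe in the magnet and check the underside over the pipes. If it exceeds about 39 °C, turn the floor down and cut heat loss further.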